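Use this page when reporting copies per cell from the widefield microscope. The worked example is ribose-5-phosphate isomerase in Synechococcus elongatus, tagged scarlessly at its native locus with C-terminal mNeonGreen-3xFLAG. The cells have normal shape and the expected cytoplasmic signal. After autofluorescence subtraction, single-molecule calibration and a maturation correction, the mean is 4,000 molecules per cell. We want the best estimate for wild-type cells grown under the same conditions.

These counts arise from light emitted by the fusion that an edited cell accumulates. With this organism and tag, that is usually about half the wild-type amount, and optical corrections cannot recover absent protein.

1. Count fully segregated, markerless cells, because retained cassettes can increase brightness.

2. Divide by r, the tagged-to-wild-type abundance ratio. Assume 0.5 unless it has been measured, even for Calvin cycle enzymes. Here, report **about 8,000 copies**.

3. Mark this as provisional, because few proteins support the default. Roughly 6,000 to 10,000 is plausible, but greater loss or none remains possible.

4. When precision matters, measure r from shared native peptides by whole-cell mass spectrometry, with about four matched cultures per strain. Normalize to the bulk proteome, because partners can fall together.

5. Blot for free fluorophore, which exaggerates the count.

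6. Compare with absolute values from untagged cells by ratio, since correlation hides proportional losses.

Do not use 0.5 for other organisms, tags or termini, for Sec-exported proteins, or for fusions that mislocalize, change cell shape or fail to segregate.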